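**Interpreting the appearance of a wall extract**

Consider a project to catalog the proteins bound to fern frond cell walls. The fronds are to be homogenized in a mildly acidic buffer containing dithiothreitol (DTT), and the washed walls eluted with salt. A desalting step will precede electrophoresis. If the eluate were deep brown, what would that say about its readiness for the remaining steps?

Such a color is a reason to revisit homogenization. In five-week-old Marchantia tips, severe browning occurs despite DTT and survives 10DG desalting, whereas grinding with 10 mM TCEP, 20 mM DTT and polyvinylpolypyrrolidone (PVPP) gives light brown extracts fit for proteomics. Whether a fern responds likewise needs checking. Homogenize a small fresh portion with all three additives, starting at 1% PVPP, beside a portion lacking only TCEP. Match their pH after the additions. Adopt the treatment that combines pale color with adequate protein and clear gel bands.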